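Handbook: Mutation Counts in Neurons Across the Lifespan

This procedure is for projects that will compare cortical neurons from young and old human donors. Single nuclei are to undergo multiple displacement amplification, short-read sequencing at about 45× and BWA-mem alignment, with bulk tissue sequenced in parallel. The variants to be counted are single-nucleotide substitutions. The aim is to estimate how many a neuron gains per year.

Perfect linkage to a nearby SNP is costly when the targets are small deletions: in this kind of material it misses about 30% of phaseable germline ones. These projects count substitutions, for which the rule does not cause that large loss, so the standard procedure applies.

1. Call germline heterozygous SNPs from bulk tissue. They distinguish the two parental chromosomes, and unamplified DNA keeps whole-genome amplification errors out of the marker set.

2. Call candidate substitutions in each neuron and remove those that are germline in the donor. Inherited variants say nothing about accumulation with age.

3. Keep candidates covered by reads or read pairs that also cover a marker SNP. Only these reads show directly which chromosome carries the change.

4. Require every informative read from that haplotype to carry the new base, and none from the other haplotype to do so. A true mutation was on both strands before amplification, whereas a copying error or single-strand lesion usually leaves a mixture.

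5. Require enough supporting reads to control false calls in each cell. An artefact can look perfectly linked by chance when only a couple of reads are available, and amplification quality varies between nuclei.

6. Pass known heterozygous germline substitutions through the same linkage and support filters. Their recovery estimates sensitivity, which is needed to turn a count into a burden.

7. Correct each count for expected false calls, sensitivity and the fraction of the genome that could be assessed. Otherwise, better-amplified cells would appear more mutated.

8. Regress burden on age, with cells grouped by donor, because neurons from one brain are not independent observations.

Run the analysis with perfect linkage, allowing no discordant reads.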